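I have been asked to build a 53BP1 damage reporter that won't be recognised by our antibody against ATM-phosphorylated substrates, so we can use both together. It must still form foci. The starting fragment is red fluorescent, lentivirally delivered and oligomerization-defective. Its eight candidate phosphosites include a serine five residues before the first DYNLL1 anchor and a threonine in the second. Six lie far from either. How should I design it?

I need to erase one property while keeping another, and both live partly in the same few residues. With that much overlap, an edit tends to take both, and the failure gets pinned on the one deliberately removed. I remember that replacing a cysteine in bacterially expressed AMPK also eliminates a phosphate that supports drug binding, possibly by preventing oxidation that drives self-phosphorylation. A functional enzyme then looks deaf to drugs.

What I must keep is DYNLL1 binding, since this fragment cannot fall back on oligomerization. Eight alanines would probably wreck its foci, and I might abandon the reporter, believing that it needs phosphates.

Merely preserving the anchors won't do. An alanine at the upstream serine lowers DYNLL1 binding, probably directly, and compounds the effect of changing the threonine. I will mark off each anchor with at least five residues upstream and a small margin downstream, then change the six outside sites and check antibody staining. In separate constructs I will test the serine, the threonine and the pair, comparing binding and foci with the parent and an anchor-disabled control before adding either change to the reporter.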